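A hasty reader would blame misshapen cells in iodide-treated Arabidopsis petals on the loss of hydrogen peroxide, which iodide removes. However, repeated treatment also raises the signal for another oxidant, superoxide, for unknown reasons. Either change could be responsible.

Similarly, the calcium-binding drug BAPTA-AM keeps cells from clearing damaged mitochondria. At the customary dose it also stalls general cellular recycling, exaggerating the specific need for calcium. The two cases share a pattern: one treatment changes two things, and only one gets named.

**Exercise**

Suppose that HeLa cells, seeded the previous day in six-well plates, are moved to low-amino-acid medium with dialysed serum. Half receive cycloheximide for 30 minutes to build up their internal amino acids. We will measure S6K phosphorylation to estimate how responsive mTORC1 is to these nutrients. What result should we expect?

**Solution**

The stimulus comes from shutting down a process with many dependants, and any that influence the readout will be counted in the response. Amino acid buildup is the advertised change, like the removal of peroxide or calcium. The unadvertised one is the decay of proteins that need constant replacement. Since some restrain mTORC1, expect phosphorylation to rise, possibly by more than amino acids would explain.

In particular, cycloheximide depletes NPRL2, a subunit of the inhibitory GATOR1 complex. Tagged, overexpressed NPRL2 has a half-life near 15 minutes, which would leave a quarter at harvest. Native protein may be steadier, and its contribution is unproven, but this design cannot exclude it.

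To obtain the intended estimate, omit the drug. Withdraw amino acids for 50 minutes, then restore normal concentrations, including glutamine. Lyse 10 minutes later and compare phospho-T389 over total S6K with mock-treated starved wells.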